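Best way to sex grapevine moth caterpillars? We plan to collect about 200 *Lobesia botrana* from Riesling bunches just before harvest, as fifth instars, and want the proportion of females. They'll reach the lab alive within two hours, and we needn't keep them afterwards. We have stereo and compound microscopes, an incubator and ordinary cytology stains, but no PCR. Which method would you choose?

Best answer: People usually fret about field material deteriorating, but larvae that arrive alive will give you fresh tissue.

Your real constraint is that the collection date fixes the developmental stage. A diagnostic character can be excellent at one point in life and unreliable at another. If the test is simply whether it is present, each failure looks just like a legitimate negative, and nothing warns you.

With your equipment, the obvious test is sex chromatin, the dark body formed by W chromosome copies in female Malpighian tubule nuclei. You might expect big larvae, with many copies, to show it best. In your species they would instead give you too few females, and you could report a male-biased vineyard on the strength of flawless slides.

Female *L. botrana* show the body clearly at the third instar. By the fifth it is minute or undetectable in the highly polyploid nuclei, and in adults it is fragmented. Its absence from your larvae therefore wouldn't prove them male, and there is no standard correction factor.

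I'd open each larva under the stereomicroscope and look for testes or ovaries. If you aren't confident with gonads, rear the larvae individually and sex the pupae or adults. Keep any that die or remain unclear in the total. With F females and U undetermined among N larvae, report a female fraction between F/N and (F+U)/N.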